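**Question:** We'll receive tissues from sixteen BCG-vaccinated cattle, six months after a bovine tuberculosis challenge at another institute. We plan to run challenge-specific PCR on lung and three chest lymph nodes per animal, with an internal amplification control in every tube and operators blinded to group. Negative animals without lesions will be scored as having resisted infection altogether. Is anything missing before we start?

**Best answer:** The usual objection would be PCR inhibitors in tissue, but your internal control will reveal those.

I'd look harder at the six months with no observations. A process that starts and is then reversed can finish up looking like one that never started. In fly larvae, for instance, blocking the protein dynamin makes gut fat accumulate within hours, yet the droplets mostly disappear by the next day, possibly because uptake fails as well.

Your equivalent would be bacteria that established themselves and were then cleared or held below detection. Those cattle would be scored as uninfected, making BCG seem better at blocking infection than it is.

Macaques given nef-deleted SIV vaccine suggest a check. PCR-negative animals can retain T cell memory or staining for Nef, the protein missing from their vaccine, probably because of controlled infection. I can only suspect the same in your cattle, but BCG lacks ESAT-6 and CFP-10, so you have candidate markers.

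Keep viable lymph node cells and test them against peptides from those proteins, subtracting medium-only responses. Fix tissue for staining too, if you can validate an antibody. Vaccinated, unchallenged cattle should be negative and known infected cattle positive. Then give animals with only these traces their own category, probable controlled or cleared infection, between overt infection and no evidence of infection.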